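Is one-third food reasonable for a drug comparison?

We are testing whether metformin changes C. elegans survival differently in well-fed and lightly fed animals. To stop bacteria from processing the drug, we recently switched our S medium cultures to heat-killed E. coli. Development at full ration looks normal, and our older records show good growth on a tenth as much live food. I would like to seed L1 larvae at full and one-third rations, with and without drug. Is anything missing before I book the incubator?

You need to know that the lightly fed larvae will become adults. On heat-killed food, even a twofold dilution can cause dauer arrest, while live food may tolerate dilution by a few dozen times. Heating probably destroys nutrients needed for growth. Your older records therefore cannot justify this ration, and normal development at full strength shows only that the minimum is met.

The best change, if adult restriction answers your question, is to rear everyone on the proven ration, wash them as young adults, and then divide them among treatments. If you rear them on live bacteria, check for live carryover. In any design, keep heating temperature, heating time, storage and worm density fixed.

If restriction has to start at L1, do the following.

1. Test your actual batch at 200, 100, 75, 50 and 25 percent of standard, plus your intended third. Run matched live-food cultures to isolate the effect of heating.
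2. Record the fraction reaching adulthood daily for about a week.
3. Look for thin, dark larvae that do not pump. Confirm dauers in a sample by their survival in 1 percent SDS.
4. Choose rations at which nearly all larvae mature, and then book the incubator. If one-third causes arrest, dilute less, raise the baseline or restrict only adults. Following the few that escape would give you a biased cohort.
5. Confirm adulthood in every group before scoring survival, and retest each new food batch.

The tempting shortcuts have costs. Adding peptone can itself shorten life, and returning to live bacteria brings back the possibility of drug metabolism.

The twofold figure rests on slight evidence, and the limiting nutrient is unknown. It may not hold for richer starting rations, other killing methods or plates, so rely on your own pilot. Which ration extends adult life remains a separate question.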